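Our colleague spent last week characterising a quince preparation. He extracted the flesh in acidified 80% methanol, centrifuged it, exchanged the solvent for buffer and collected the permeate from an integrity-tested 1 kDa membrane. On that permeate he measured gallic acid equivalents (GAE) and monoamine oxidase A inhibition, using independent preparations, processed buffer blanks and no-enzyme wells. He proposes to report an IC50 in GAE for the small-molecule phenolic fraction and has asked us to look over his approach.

The question for a reviewer is whether the sample contains an active ingredient that its label overlooks. With fruit extracts that have only been centrifuged, protein is a real candidate. Acidified methanol leaves a good deal of thaumatin-like protein in apple flesh extracts, enough to stain clearly with Coomassie at roughly 33 kDa, and the separated protein fraction inhibits monoamine oxidase A. Such samples need a gel, and separation of any protein, before polyphenols receive the credit.

His sample, though, passed through a sound 1 kDa membrane. Proteins of this kind are more than twenty times that cutoff and stay on the other side. Both measurements were made on the permeate, and his claim concerns only that fraction, so phenolics lost on the membrane do not undermine it. Gel filtration would add nothing to this report, and he should finish as he intended.

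1. He should read the permeate's phenolic concentration from the gallic acid standard curve and calculate the final GAE in each well, allowing for every dilution.

2. He should take rates from the linear part of each trace and subtract the corresponding no-enzyme background.

3. He should divide each corrected rate by the rate with processed buffer alone and multiply by 100 to obtain the percentage of activity remaining.

4. He should fit a sigmoidal curve against log concentration for each preparation, making sure that the measured points fall on both sides of half inhibition.

5. He should report the geometric mean IC50 across preparations with a confidence interval, and state the substrate concentration, incubation conditions and membrane cutoff.

His proposed description, an in vitro IC50 in GAE for the small-molecule phenolic fraction of quince, matches what he measured. We recommend that he go ahead with the data he has.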